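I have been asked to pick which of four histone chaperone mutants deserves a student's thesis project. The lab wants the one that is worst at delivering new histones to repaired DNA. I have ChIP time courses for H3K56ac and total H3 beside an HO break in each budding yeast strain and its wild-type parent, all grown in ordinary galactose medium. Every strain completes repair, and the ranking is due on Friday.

Most people would rank the strains by their rise in H3K56ac per H3. But even wild type should look roughly flat, because sirtuins appear to strip the mark before it builds up. I could be ranking noise.

I will request repeats with and without 25 mM nicotinamide, present from before reassembly onward, to inhibit sirtuins. The rise is brief even then, so samples must cluster around each strain's repair time. I will compare mutants only once treated wild type rises at the break more than at an uncut locus. Friday's provisional ranking will rest on total H3 recovery.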